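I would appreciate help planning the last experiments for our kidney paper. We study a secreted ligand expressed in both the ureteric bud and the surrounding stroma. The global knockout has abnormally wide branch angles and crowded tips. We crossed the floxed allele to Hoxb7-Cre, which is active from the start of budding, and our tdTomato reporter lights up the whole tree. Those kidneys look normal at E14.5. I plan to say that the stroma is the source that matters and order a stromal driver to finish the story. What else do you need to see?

I would first need to see that the bud actually lost the gene. Early onset does not guarantee complete deletion, and tdTomato reports recombination only at its own locus. Spared cells could be supplying ligand to the whole tree. A stromal phenotype would not settle this, since both compartments may be required.

1. Measure loss while branching is under way. Sort bud cells with an epithelial surface marker, regardless of tdTomato, and quantify the floxed exon, or use an in situ probe within that exon. If a fraction p of alleles is deleted, the null fraction of cells lies between max(0, 2p − 1) and p. Even 80% deletion leaves 20–40% with a working copy.

2. Repeat the cross with an independent driver, such as Ksp-Cre. A later driver can reveal what an earlier one missed if it deletes your allele more thoroughly. Include Cre-only controls, and consider flox/null animals if deletion is partial.

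3. Let the global knockout choose the readout. Measure angles at identified branches and tip spacing normalized to kidney size.

4. Score several stages, concentrating on branches formed after each driver turns on. Report the fraction of embryos affected, because a mean can conceal a defect present in only some.

5. If the drivers disagree, compare their efficiencies and expression domains. Ksp-Cre also acts in nephron tubules, so you must exclude a contribution from deletion there.

6. For now, write: "No branching defect was detected in Hoxb7-Cre; flox/flox kidneys at E14.5. Because deletion may be incomplete, this does not exclude a requirement for the gene in the ureteric bud." Save "dispensable" for timely, near-complete loss, preferably with both drivers agreeing.

Results from different labs are mixed, and your first driver may prove perfectly adequate. The measurement in step 1 is how you check.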